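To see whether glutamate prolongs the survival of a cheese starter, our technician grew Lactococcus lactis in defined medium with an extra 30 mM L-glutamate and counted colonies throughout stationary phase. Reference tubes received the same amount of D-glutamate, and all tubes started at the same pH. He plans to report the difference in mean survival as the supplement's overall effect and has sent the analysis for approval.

Rerun the experiment with tubes that receive no extra glutamate, beside both isomers at matched doses from 5 to 30 mM. At each dose, estimate L minus untreated for the overall effect, D minus untreated for control activity, and L minus D for stereospecificity, all with confidence intervals.

A mirror-image control can become active as its dose rises. In yeast, D-serine can prolong survival at 10 mM without replacing L-serine or changing pH. That limited evidence cannot predict this bacterium's response, but any benefit from D-glutamate would make his estimate too small.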